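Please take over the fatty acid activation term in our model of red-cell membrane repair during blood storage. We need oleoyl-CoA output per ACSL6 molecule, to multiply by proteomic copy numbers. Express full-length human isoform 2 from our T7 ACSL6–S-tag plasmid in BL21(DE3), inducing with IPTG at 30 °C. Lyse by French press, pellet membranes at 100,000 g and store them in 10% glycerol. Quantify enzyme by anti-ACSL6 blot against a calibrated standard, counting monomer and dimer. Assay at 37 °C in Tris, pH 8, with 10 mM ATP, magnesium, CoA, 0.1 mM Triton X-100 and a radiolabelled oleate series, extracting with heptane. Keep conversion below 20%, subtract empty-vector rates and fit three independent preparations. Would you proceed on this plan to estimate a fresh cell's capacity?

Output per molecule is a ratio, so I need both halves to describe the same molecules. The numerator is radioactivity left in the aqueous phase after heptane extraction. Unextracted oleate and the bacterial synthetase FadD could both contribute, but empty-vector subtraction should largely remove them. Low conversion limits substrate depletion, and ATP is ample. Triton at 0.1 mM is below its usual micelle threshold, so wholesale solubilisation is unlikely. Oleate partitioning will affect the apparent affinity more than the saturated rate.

Next I ask whether these molecules work like those in a red cell, given that each ends in a C-terminal S-tag. Many enzymes tolerate such a tag, and first principles cannot tell me whether this one does. Limited experimental evidence on ACSL6 suggests that a C-terminal tag can cut activity per molecule roughly tenfold compared with an N-terminal one, possibly by hindering closure of the C-terminal domain.

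That warning applies most directly to S-tagged human isoform 2, exactly this construct. Other tags and ACSLs may differ, and results between laboratories are mixed, so I would check it here. The loss would matter little for simply detecting activity, but multiplying by copy number would badly understate cell capacity.

I would therefore insert a stop codon directly after the last native residue and express this untagged enzyme separately from the fusion. I would assay three preparations of each, normalise with the same anti-ACSL6 blot, compare Vmax and Km, and give the model the untagged values.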